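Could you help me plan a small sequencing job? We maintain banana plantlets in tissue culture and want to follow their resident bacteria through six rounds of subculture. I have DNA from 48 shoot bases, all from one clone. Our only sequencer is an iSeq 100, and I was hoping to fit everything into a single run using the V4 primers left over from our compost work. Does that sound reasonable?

Those primers also amplify banana organelles, which could consume almost the whole run. Switch to 799F/1193R, which covers V5–V7 and selects against chloroplasts, and remove the larger mitochondrial amplicon on a gel. Your iSeq read pairs won't overlap across it, so analyze them unmerged.

Above all, sequence a handful of shoots first. Some labs get nearly pure bacterial libraries this way and others still get over 90% plant, with equally convincing bands.

Should banana dominate, see which organelles contribute and retrieve your clone's small-subunit rRNA sequences for them. Order exactly matching blocking oligos with many mismatches to bacteria, melting temperatures exceeding your primers', and 3′ C3 spacers so they cannot prime. Use 1–2 µM against 0.2 µM of each primer in the first PCR, then refine dose and annealing together. Continue size-selecting before indexing.

Confirm the benefit by sequencing three extracts both ways with a blank, checking that no taxa drop out. Divide the bacterial depth at your rarefaction plateau by your worst bacterial fraction. That gives the filtered reads needed per shoot and tells you whether 48 will fit.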